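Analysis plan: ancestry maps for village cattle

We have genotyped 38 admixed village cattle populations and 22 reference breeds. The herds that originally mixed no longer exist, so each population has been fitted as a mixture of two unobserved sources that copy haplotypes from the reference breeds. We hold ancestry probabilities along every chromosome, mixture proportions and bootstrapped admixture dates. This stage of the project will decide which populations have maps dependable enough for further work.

We will judge fits by expected accuracy together with Rst, which measures how differently the reference panels relate to the two sources. Ranking by source Fst could mislead because the model recognises sources only through their donors. Distant sources remain hard to separate if every breed is equally related to both, so across real populations Fst may show almost no relationship with accuracy.

1. We will assign segments to their most probable ancestry to build partial genomes for sources a and b. Fits with almost no minor ancestry assigned will be set aside, since their Fst is meaningless.

2. We will estimate Weir–Cockerham Fst, written F, between the sources and from each source to every breed p. We will use site-specific sample counts and sum numerators and denominators over sites before dividing.

3. Using the same 22 breeds throughout, we will calculate:

   Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

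4. At each of G positions, we will add an animal's two haplotype ancestry probabilities, X = X₁ + X₂, to obtain:

   E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G + 2ΣX₁X₂].

5. Low accuracy with low Rst will suggest inadequate references, particularly where source Fst is large. Low accuracy with high Rst will prompt us to consider old admixture or a tiny minor contribution.

6. Because Rst has no established cutoff, we will rank the fits. For the lowest, we will check whether one breed is nearest to both sources and date the mixture independently, however narrow the bootstrap interval.

7. Expected accuracy assumes a correct model and tends to be optimistic, especially with poor donors. We will measure that bias in simulated mixtures whose true source breeds are withheld from the references.

Rst has limited validation and only a modest association with expected accuracy, so it will serve as a diagnostic.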